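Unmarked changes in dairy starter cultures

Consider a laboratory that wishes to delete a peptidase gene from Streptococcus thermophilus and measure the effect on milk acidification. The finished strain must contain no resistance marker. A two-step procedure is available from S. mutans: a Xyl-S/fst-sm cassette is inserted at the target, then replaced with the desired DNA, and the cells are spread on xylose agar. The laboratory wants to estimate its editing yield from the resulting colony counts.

A yield taken straight from those counts could report a failed selection as a highly efficient edit. Growth on xylose indicates cassette loss only if the induced cassette stops its host from growing, and this property does not transfer reliably between species.

The oral streptococci show how large the differences are. Cassettes with the repressors XylR(A7T) and XylR(A7S) both select strongly in S. mutans. At spxB in S. gordonii DL1, the first gives about a thousandfold reduction and the second practically none. At spxB in S. sanguinis SK36, the reductions are about a thousandfold and fiftyfold. Position matters too, for A7T fails at galK in SK36. None of this predicts the best variant for S. thermophilus, so the choice is made in the starter strain itself.

First, insert several variants, A7T among them, at the peptidase locus, and retain several independent clones of each. Sequence every cassette in full after transfer, since unplanned mutations can arise along the way.

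Next, grow the clones without inducer and plate serial dilutions on medium with and without 1% (wt/vol) xylose. Include the cassette-free parent, which reveals any effect of the sugar alone, and a strain with proven selection, which verifies the medium. For each culture, calculate:

Fold reduction = (CFU/mL without xylose) / (CFU/mL with xylose)

A reasonable working target is 1,000 or more, together with normal growth in the absence of xylose. A value near 1 means there is no selection. The test exposes a failure but leaves its cause open.

Complete failure should be allowed for in the schedule. If no clone meets the target, construct the cassette afresh, and then try a further variant or a different selection method. When a clone does meet it, freeze that clone, perform the replacement, and calculate the yield from colonies whose deletion is confirmed by PCR.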